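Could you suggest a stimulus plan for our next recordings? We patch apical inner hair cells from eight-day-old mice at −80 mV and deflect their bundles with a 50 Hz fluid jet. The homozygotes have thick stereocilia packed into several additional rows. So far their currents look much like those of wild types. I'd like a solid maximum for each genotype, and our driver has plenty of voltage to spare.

Leave that voltage unused, because stronger sinusoids can split these bundles before all their channels open. At an amplitude that keeps the rows together, deliver two identical bursts separated by a step toward the tallest row. Start the step near a quarter of peak drive, increasing it cautiously until the second response levels off. Divide the second peak-to-peak current by the first. Ratios above one, absent without the step, suggest missed current. Compare genotypes using both ratios and largest reproducible currents, treating unsaturated values as lower bounds. Validation is limited, so judge the gain from your own cells.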